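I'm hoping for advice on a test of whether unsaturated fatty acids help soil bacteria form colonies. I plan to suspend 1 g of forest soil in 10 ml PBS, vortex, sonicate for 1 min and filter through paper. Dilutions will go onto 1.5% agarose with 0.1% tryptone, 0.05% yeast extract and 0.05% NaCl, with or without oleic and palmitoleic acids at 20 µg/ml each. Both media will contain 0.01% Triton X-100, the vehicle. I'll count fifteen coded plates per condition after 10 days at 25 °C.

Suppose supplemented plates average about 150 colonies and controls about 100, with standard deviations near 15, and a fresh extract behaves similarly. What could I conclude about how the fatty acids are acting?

The obvious reading is that the fatty acids let some cells form visible colonies that otherwise would not. A gain of 50 colonies, with a standard error of about 5.5, is well beyond plating noise, and it recurs in a fresh extract against a matched vehicle.

Could they simply be extra food in a dilute medium? They would need to add substantially to the carbon supply, or the controls would need to be running out. You are adding 40 mg/l to 1,500 mg/l of tryptone and yeast extract, which is roughly 5% more carbon, even allowing for fatty acids being carbon-rich. A control plate already holds roughly 30 mg of nutrients, ample for 150 visible colonies. That small increment might slightly enlarge colonies, but it would not plausibly raise their number by half.

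The obvious reading therefore holds. You could conclude that the mixture raises colony recovery by about 50% on this medium, acting as a low-dose supplement rather than as bulk carbon, though counts alone don't identify the molecular mechanism.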